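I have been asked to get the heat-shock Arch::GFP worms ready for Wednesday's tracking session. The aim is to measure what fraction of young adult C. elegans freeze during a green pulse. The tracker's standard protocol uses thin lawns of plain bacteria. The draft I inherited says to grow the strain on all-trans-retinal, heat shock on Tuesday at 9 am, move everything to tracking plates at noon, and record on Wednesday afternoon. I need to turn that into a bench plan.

The obvious plan is to trust the retinal eaten during growth, but it would leave me with essentially no freezing. Free retinal seems to give out within about 6 hours, so a noon transfer leaves too little by evening. Arch will not approach full effect until about 9 pm. Picking bright worms would not help, because the tag fluoresces without retinal. I need food and protein to coincide, so the transfer has to move to Wednesday.

1. I will seed plates with bacteria containing 500 µM retinal, including enough for recovery.
2. On Tuesday at 9 am, I will heat shock late L4s at 37°C for 30 minutes. They will then stay on retinal at 20°C in the dark.
3. I will test a few on Wednesday morning, within the best window of 12 to 24 hours. At 24 hours, the others can go onto tracking plates. Loaded Arch holds up for at least a day, which covers the afternoon. An earlier transfer would need a pilot, and I must not slip to Friday, when most of the response will have faded.
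4. I will divide the measured 550 nm power by the illuminated area and run an intensity series. I expect about half to stop at 2–5 mW/mm² and nearly all at 11–16 mW/mm².
5. Alongside them I will score a group kept on retinal and a group never given any. My transferred worms should match the first, whereas the draft schedule should resemble the second.
6. If glowing worms keep crawling, I will feed them retinal for 3 hours and try again. A restored response would implicate the cofactor. The same feeding, begun at 24 hours, can save a batch accidentally induced without it.

These times have only modest support, and depletion is inferred from behavior, so my controls matter. I also cannot read continued crawling as proof that no silencing occurred.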